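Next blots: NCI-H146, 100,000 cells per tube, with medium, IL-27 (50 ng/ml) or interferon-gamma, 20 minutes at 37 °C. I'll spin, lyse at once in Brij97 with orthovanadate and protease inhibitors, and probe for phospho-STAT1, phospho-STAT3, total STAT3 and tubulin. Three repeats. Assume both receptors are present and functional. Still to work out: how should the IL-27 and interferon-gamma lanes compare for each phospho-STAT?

Your two cytokines should overlap on STAT1 and differ on STAT3. IL-27 signals through WSX-1 and gp130, which recruit STAT1 and STAT3 respectively, whereas the interferon-gamma receptor mainly recruits STAT1.

A single time point could in principle miss a response, but phosphorylation would have to vanish before 20 minutes or barely have begun. These are direct JAK substrates, usually phosphorylated within minutes and near maximal at roughly 15–30 minutes, before induced SOCS feedback takes full effect. Your timing is well placed. Dephosphorylation during harvest is also unlikely to erase the signal with a brief spin and immediate cold lysis in orthovanadate.

Using antibodies to STAT1 Tyr701 and STAT3 Tyr705, expect phospho-STAT1 clearly above medium in both cytokine lanes, probably at least as strong with interferon-gamma, although that ranking depends on its dose and on receptor abundance. Expect phospho-STAT3 to rise clearly with IL-27 and to stay near the medium level, or rise only weakly, with interferon-gamma. Total STAT3 and tubulin should be even across lanes. Compare lanes within each antibody, since band strength between the two phospho-antibodies doesn't measure relative activation.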